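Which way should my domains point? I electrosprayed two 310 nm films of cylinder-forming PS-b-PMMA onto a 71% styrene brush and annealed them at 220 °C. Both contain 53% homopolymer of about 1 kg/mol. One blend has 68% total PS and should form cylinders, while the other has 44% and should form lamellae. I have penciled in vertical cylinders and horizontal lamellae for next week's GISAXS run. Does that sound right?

Best answer: Expect the reverse, with horizontal cylinders and mostly vertical lamellae, possibly right through the film. Your assignments follow neat-copolymer rules, but plentiful short chains probably crowd toward the substrate. Flat cylinders let PS homopolymer contact your PS-rich brush, while standing lamellae avoid excluding the abundant PMMA homopolymer.

Bring lower-loading samples to establish the primary peak q*. Horizontal cylinders give a dominant in-plane peak near 0.87q*, and vertical lamellae give integer multiples of q* without a ring. This is established only for a narrow set of conditions, so image cleaved edges too.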